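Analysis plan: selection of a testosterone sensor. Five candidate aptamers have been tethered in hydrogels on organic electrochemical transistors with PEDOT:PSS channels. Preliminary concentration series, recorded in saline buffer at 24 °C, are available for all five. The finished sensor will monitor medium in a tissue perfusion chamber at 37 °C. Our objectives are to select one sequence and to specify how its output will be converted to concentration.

The customary analysis would advance the strongest bench responder and reset its baseline in the chamber, which assumes that the response survives warming. Uncharged testosterone is detected through aptamer rearrangement, however, and temperature can remove or invert that response while binding continues.

We will therefore titrate all candidates at 18, 21, 25, 30, 35 and 37 °C. The primary endpoint will be the signed output change, S, in perfusion medium at 37 °C. Triplicate runs will include a stable baseline, ascending 15-minute doses and a nonbinding strand. Amplitudes will be compared within devices.

For each condition, we will fit S = Smax·c/(K + c), leaving the sign of Smax unconstrained. Reproducible dose dependence in either direction will qualify a candidate, provided that 37 °C lies clear of its silent window. Unsaturated readings will be converted to concentration by c = K·S/(Smax − S), using chamber-condition parameters only.

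Reversal is not established for these sequences. We will check by nonfaradaic impedance that capacitance and output change oppositely, and will describe flat candidates as nonresponsive, with binding undetermined.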